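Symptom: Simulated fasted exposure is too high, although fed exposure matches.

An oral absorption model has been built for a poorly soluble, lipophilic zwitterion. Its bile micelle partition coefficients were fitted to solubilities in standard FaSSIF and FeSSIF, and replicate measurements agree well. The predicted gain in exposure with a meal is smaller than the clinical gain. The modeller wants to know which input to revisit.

Remeasure solubility in both media with and without oleic acid and cholesterol. Use 0.53 and 0.027 mg/mL respectively for fasted medium (pH 6.5), and 6.5 and 0.72 mg/mL for fed (pH 5). Standard media omit fatty acids, which can roughly halve fasted solubility, so your coefficients may be inflated.

Fit neutral and ionized coefficients to the standard and supplemented pairs separately, then simulate both states with each set. Favour the supplemented set provisionally. Evidence is limited to one compound, so check against fasted clinical exposure. A fed match cannot validate the coefficients when permeability limits fed absorption.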